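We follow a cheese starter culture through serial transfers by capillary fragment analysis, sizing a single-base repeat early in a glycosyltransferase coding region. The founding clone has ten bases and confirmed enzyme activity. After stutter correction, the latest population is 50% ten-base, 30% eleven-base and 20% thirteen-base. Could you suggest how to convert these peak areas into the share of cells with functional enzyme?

Report 50% to 70% for now. Predict the ten-base peak active and the frameshifted eleven-base peak inactive, but keep thirteen as unresolved. Pooling the in-frame peaks would assume that an added amino acid is harmless, yet one residue can disable a transferase. How often that happens is unknown.

Pick several independent thirteen-base clones and measure the enzyme's product beside ten-base and eleven-base controls. Size the repeat again in the tested cultures and verify that the acceptor is present. Move that peak into the active total only if product appears consistently.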